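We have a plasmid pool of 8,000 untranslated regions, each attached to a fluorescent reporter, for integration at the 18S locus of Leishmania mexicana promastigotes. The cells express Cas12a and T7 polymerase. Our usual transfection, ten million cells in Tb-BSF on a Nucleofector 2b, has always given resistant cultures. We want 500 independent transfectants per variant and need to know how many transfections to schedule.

Each founder is a cell that survived the pulse and integrated a donor. Growth only copies founders, so coverage is fixed by the cells pulsed and their efficiency:

Cuvettes = variants × coverage ÷ (cells per cuvette × efficiency).

You need four million founders. Even with Cas12a cutting, Tb-BSF yields roughly one per 2,000 cells, which means about 800 routine cuvettes.

Both terms in the denominator can rise. Combining cutting with the Lonza Basic Parasite Nucleofector kit improves efficiency roughly 20-fold, to about 1%, and a cuvette can take ten times your load. Thus 4×10⁶ ÷ (10⁸ × 0.01) gives four cuvettes. Order eight.

For each, resuspend 10⁸ washed cells in 100 µL of kit reagent. Add 20 µL of heat-sterilized DNA containing 10 µg each of linearized donor and validated 18S crRNA template. Pulse once with X-001 in the kit's cuvette.

The kit's advantage rests on limited evidence, so plate limiting dilutions from a pilot before appreciable growth. Recalculate using efficiency = −ln(fraction of empty wells) ÷ input cells per well.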